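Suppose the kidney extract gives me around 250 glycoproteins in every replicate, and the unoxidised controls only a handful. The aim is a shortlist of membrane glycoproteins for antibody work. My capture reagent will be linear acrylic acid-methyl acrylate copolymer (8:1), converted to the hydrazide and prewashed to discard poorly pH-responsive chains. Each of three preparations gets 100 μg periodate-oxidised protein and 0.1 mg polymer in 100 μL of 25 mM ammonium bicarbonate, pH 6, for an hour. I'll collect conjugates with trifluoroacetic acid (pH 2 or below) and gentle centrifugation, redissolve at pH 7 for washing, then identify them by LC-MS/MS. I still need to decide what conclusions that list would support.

If I follow one glycoprotein through, periodate first turns some of its sugars into aldehydes. It then spends an hour at pH 6 forming hydrazones with the polymer. When acid arrives, it probably unfolds while the polymer's carboxylates protonate and the chains collapse.

Could it hold its chain in solution? At equal masses of protein and polymer I can't ignore that, but only part of the protein attaches, and the chains were selected to precipitate well. Very heavily glycosylated proteins might escape, yet wholesale loss could not give me 250 identifications every time. Such losses would shorten my list without making its entries false.

During the spin, its hydrazones face acid hydrolysis, but brief exposures and multiple attachments should keep it tethered until it returns to pH 7. It may never refold, but the sequence I measure survives. Had it simply precipitated alongside the polymer, it should also appear in my nearly empty unoxidised controls.

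So, after removing the control hits, I can report about 250 reproducibly captured kidney glycoproteins and use them for my shortlist. I'll select those with transmembrane or GPI anchors, since secreted, plasma and lysosomal glycoproteins are captured too. Absence will mean little, and surface exposure and native epitopes remain for the antibody work to establish.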